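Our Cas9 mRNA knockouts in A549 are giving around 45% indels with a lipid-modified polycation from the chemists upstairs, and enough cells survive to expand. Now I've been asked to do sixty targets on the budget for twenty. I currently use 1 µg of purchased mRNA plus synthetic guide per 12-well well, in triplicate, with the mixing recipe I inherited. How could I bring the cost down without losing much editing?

I'd move to 48-well plates and transfect two wells per target. Scaling by area gives about 250 ng per well, so sixty targets would use 30 µg of mRNA, compared with 60 µg for twenty now. Keep the cell density and RNA concentration the same, and scale the guide and polymer together.

Price the guides first, though, because they may become your largest cost and smaller wells won't reduce the minimum order. Ask for plate pricing at the smallest scale, usually 1 to 2 nmol, which is ample. Two-part guides with a shared tracrRNA can be cheaper, but need stabilizing modifications to survive while Cas9 is translated.

Before committing, run a pilot with one good guide and one middling one:

- Try 250, 125 and 60 ng of mRNA, since your inherited dose may be more than you need.
- Compare your current mRNA to guide ratio with 1:1 by mass, as guide can be limiting.
- Test half, the same and 1.5 times your usual polymer ratio, calculated on total RNA. Check survival at the low ratio too, since lipid-modified polycations can aggregate and become more toxic when polymer is scarce.
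- If you mix in PBS or medium, compare a low-salt buffer such as 20 mM HEPES with 5% glucose, which limits aggregation. Time the incubation either way.

Measure indels at 72 hours and take the cheapest condition within about five points of your current recipe that leaves enough cells to expand. For the full set, use crude lysates and Sanger sequencing with ICE or TIDE, sequencing one well per target and keeping the second as a backup. Include your good guide on every plate, and reserve about 15% of the budget for replacing failed guides.

If you only need pools to clone from, 96-well plates at about 80 ng save more, although expansion takes longer. If you are measuring phenotypes directly, keep independent replicates and confirm hits with a second guide. Making your own mRNA is unlikely to pay at this scale, but do ask the chemists for one polymer batch to cover everything.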